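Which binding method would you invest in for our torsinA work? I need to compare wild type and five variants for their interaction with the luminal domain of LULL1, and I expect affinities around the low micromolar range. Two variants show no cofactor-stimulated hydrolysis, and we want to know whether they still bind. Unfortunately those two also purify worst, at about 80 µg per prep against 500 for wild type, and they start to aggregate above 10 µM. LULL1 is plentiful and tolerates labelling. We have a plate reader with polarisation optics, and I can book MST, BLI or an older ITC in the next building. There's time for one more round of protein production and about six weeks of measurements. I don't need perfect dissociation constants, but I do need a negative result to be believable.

I'd invest in BLI. Since your torsinA behaves badly at high concentration, immobilise it on streptavidin sensors and titrate LULL1. Loading takes only micrograms at well below the aggregation limit, and the plentiful partner supplies the high concentrations that make a negative meaningful.

1. Add an AviTag to all six proteins in the last production round, at the N terminus because the C terminus contributes to binding. Biotinylate, gel filter with ATP for your standard preps and freeze small aliquots. Capturing an existing His tag also works if LULL1 lacks one, though it drifts more.

2. Before committing all the cells, pilot the parent and both poor variants with no nucleotide and with 1 mM ADP from lysis through gel filtration. Purification nucleotide can decide whether an AAA-ATPase mutant binds, and adding ATP at assay time may not undo that. This is uncertain for torsinA, so compare yield and binding at matched final ADP. If either changes, purify all six both ways and report both results.

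3. Keep the assay nucleotide consistent. Hydrolysis can make wild type look like a poor binder, so I'd make the panel in the E171Q background and use 2 mM ATP and 5 mM MgCl2 in all assay buffers. With existing constructs, try ATPγS and validate it on wild type.

4. Spend the first two weeks on controls. Load at about 10 µg/ml and titrate gel-filtered LULL1 from 0.1 to 50 µM with 0.02% Tween 20 and 0.1% BSA. Subtract sensors carrying an unrelated protein, and include the binding-impaired ΔE variant if you can.

5. Measure the panel on three separate days at matched loading, with the identically purified parent protein on every plate. Fit plateau responses, since dissociation may be too fast for kinetics.

6. Show that any non-binder is folded, using a clean gel filtration peak and a thermal melt, ideally with stabilisation by nucleotide. Then report a limit, such as at least tenfold weaker than the parent, and the purification conditions tested. Without that evidence, a flat trace could just mean dead protein.

Keep the last two weeks for confirming the two key variants by MST, with about 20 to 50 nM labelled torsinA and the same LULL1 titration. It is also your fallback if the sensors prove sticky, and its traces reveal aggregation.

Polarisation with labelled LULL1 would need torsinA above its solubility limit to saturate, and an older ITC could consume more than a whole prep per run, so I'd skip both.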